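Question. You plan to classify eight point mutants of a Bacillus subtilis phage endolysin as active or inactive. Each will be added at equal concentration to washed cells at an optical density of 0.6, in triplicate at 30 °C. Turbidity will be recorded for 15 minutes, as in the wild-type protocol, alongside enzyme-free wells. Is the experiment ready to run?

Model answer. Not yet. Possibly weakened samples are being judged on a timetable written for a healthy one. Until a slow process gets going, it is indistinguishable from one that never will. Blood-brain barrier layers grown from mouse stem cells, for instance, need about a week to seal, for unknown reasons, and seem defective if tested at the two days that suit many human models.

Here the wild type supplies the timetable, so errors will run towards calling working mutants inactive, and their altered residues essential.

Endolysin lysis can be sigmoidal: an impaired variant may do little for an hour or more, then lyse cells rapidly and kill about as well as wild type. Whether this enzyme's mutants do so is only a suspicion, which a long run will test. Record every minute for at least three hours, continuing if curves have not levelled off. Follow the enzyme-free wells throughout, and correct for their decay. Fit a sigmoid to each finished curve, and report lag and maximal rate separately. Describe any flat trace as showing no lysis within that time and at that dose.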